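A yeast microscopist would naturally assume that more staining for RPA, a protein that coats single-stranded DNA, means more trimming of broken chromosomes. Yet RPA also gathers in clumps of unknown nature, even without trimming, so summed brightness should overestimate the process.

Likewise, a generous DNA yield from newly harvested Eimeria parasites may contain hardly any parasite genome, probably because DNA from the host and its bacteria persists through washing. An indiscriminate measurement lends its target whatever else it detects.

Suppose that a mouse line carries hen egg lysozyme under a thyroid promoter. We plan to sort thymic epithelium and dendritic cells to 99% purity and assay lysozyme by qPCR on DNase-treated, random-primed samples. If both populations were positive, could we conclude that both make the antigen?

Here too, the assay is broader than the claim. Antisense RNA would give the same product as message, joining the total as clumps and foreign DNA do, and making expression look too widespread. Unlike them, it cannot be masked out or left to decay, and must be distinguished during copying.

The conclusion would be premature. Among ovalbumin lines sharing one promoter, RIP-OVAhi gives signal only in mature medullary epithelium, but RIP-mOVA gives it in dendritic cells and other presenting subsets, possibly through antisense. For lysozyme this is only a suspicion, to be tested in that line. Prime separate reverse transcriptions with the reverse primer for sense and the forward primer for antisense. Subtract no-primer background, compare with nontransgenic cells, and confirm any sense signal by in situ hybridization.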